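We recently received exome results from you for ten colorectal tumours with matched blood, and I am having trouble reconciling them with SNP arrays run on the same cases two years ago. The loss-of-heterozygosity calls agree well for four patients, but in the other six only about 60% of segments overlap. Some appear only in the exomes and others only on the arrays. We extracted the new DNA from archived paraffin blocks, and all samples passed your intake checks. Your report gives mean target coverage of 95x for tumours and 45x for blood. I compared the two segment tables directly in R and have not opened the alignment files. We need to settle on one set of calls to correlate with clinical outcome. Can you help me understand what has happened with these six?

My best bet is degraded DNA from the paraffin blocks, compounded by differences in tumour content between the two extractions. Fixed DNA can pass intake checks yet give uneven coverage and few unique molecules, so noisy allele fractions create false LOH, while low purity hides real events. The segment tables alone can't establish this.

First make the comparison fair. Confirm the genome builds match and both tables include copy-neutral LOH. Then measure agreement by bases, using segments above about 3 Mb with at least 20 informative SNPs on each platform. Exomes miss gene-poor regions, and callers split segments differently, so this may remove much of the disagreement.

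Next, plot B-allele fraction and depth from both platforms for all ten patients, alongside block age, duplicate rate, insert size and estimated purity. Check germline genotypes too, to confirm the pairings.

If the six show scattered allele fractions, short inserts and many tiny segments, blame DNA quality, and re-call with at least 30 unique tumour reads per SNP and stricter segmentation. If the same shifts appear on both platforms but are weaker on one, refit purity and ploidy using FACETS for exomes and ASCAT for arrays. Clean, large events unique to each suggest different tumour subclones, particularly if different blocks were sampled, and both calls may be right.

For the outcome analysis, I would use one platform throughout, scoring LOH by chromosome arm. Choose the arrays if they came from frozen tissue and look clean, and otherwise the reprocessed exomes. If neither is convincing, have a pathologist mark tumour-rich areas, macrodissect them and run OncoScan, which is designed for fixed tissue. Settle the calls before looking at outcomes, and treat associations in ten patients as exploratory.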